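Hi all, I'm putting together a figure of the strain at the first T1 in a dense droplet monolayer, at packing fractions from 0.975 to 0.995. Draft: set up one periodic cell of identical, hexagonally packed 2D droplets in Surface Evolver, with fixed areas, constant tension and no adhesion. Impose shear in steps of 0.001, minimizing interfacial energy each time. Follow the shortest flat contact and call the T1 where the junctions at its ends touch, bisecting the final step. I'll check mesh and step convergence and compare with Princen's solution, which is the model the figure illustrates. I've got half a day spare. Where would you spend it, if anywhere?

Liquid fractions here run from 0.005 to 0.025, against about 0.093 when hexagonally packed circles just touch. Junction size scales as the square root of liquid fraction, so the junctions occupy roughly a quarter of each hexagon edge at the dry end and half at the wet end. Every case therefore starts with a substantial flat contact and junctions large enough to mesh comfortably.

Is the strain step small enough? The first T1 arrives at a strain of order one, approaching about 1.15 in the dry limit for the standard orientation. That allows many hundreds of steps before the event. Since junction size more than doubles across the range, the threshold should shift by something of order a tenth, about a hundred times the step even before bisection.

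What about the last stretch, when the contact becomes shorter than a typical mesh segment? Discretization or incomplete minimization could move the apparent touching point slightly. But the planned convergence checks address that, and Princen's solution supplies an independent value for the same quantity. A mismatch in shear orientation or strain convention would show up in that comparison too.

Could one cell be too small? In a disordered monolayer, the weakest of many contacts would fail first, and system size would matter. Here the droplets are identical and the model assumes that every cell deforms alike, so additional cells would repeat the same geometry. The calculation also stops at the first touch, leaving no need to resolve the rearrangement that follows.

Does anything physical compete with tension? Real droplets have finite film thickness, drainage times and sometimes adhesion, any of which could shift a T1. The figure, however, illustrates a quasistatic model without those effects, and within it the meeting of the two junctions is the appropriate criterion.

The numerical uncertainty should be small beside the trend, and the plausible setup errors are already covered. I would spend none of the half day on additions. Run the draft as it stands and make the figure.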